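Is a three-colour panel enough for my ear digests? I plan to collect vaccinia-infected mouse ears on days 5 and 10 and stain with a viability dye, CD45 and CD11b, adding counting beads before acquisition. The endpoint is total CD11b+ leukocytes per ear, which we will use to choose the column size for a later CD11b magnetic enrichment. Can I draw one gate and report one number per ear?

Yes, you can. Your endpoint is every CD11b+ leukocyte, and that is what your gate measures.

A single gate causes trouble in this model when it gets labelled "monocytes/macrophages". Vaccinia-infected ears contain both Ly6C+Ly6G- monocytes and Ly6C+Ly6G+ cells, and the latter build up later. Adding F4/80 or CD68 would not justify the label, since for one strain at least, both subsets stain on day 5. Anyone asking about monocytes therefore needs Ly6G and Ly6C, with the Ly6G+ cells listed separately.

Both subsets belong in your total, though, whatever their ancestry, and both will take up room on a CD11b column. If you split them, you would only add them back together.

Gate singlets, live cells, CD45+ cells and then CD11b+ cells. Multiply the event count by the ratio of beads added to beads acquired, and divide by the fraction of the digest you stained. Keep your three colours, label the result "CD11b+ leukocytes per ear", and size the columns for whichever day gives the higher count.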